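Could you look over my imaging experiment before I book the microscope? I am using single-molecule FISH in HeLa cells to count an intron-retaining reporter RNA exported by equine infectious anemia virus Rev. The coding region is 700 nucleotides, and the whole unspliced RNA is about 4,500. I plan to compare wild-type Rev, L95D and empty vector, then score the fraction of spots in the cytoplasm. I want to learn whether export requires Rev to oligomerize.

An empty cytoplasm with L95D would look like proof that oligomerization is required, even if it is not. This substitution also disrupts Rev's nuclear localization, and counting individual RNAs cannot separate the two defects.

Replace it with E109K, which localizes normally and gives a more interpretable defect on long RNAs. Use lysine specifically. Because E109K still self-associates somewhat, follow a normal result with L95D carrying a C-terminal SV40 nuclear localization signal. That fusion is only partly relocalized, so do not read much into a slight drop.

Stain for Rev, and test association between differently tagged copies by proximity ligation. Image a short Rev-dependent RNA, which should still be exported, and a long control, which should be impaired. Failure of both suggests a generally defective protein.

Across several doses, report nuclear, cytoplasmic and total spots per cell beside wild type and empty vector. Fractions alone can understate the defect because retained RNA may decay. Look for a deficit well beyond the short control's. Dependence tends to rise with length, so your conclusion belongs to this entire 4,500-nucleotide RNA alone.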